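Laboratory strains keep genetic baggage from their past, and its effects are easily mistaken for results.

In the bacterium Vibrio fischeri, researchers delete a gene for sticky matrix to prevent clumping. A regulator can then appear to repress matrix genes that it barely affects in intact cells, possibly because blocked synthesis causes stress or feedback.

E. coli K-12 lacks a particular surface sugar, so it seems an empty workshop for attaching foreign sugars to proteins. Yet leftover genes from its own pathway can leave most of the protein bare, possibly by competing for ingredients. Each strain changes the very process it was chosen to display.

**Apply it**

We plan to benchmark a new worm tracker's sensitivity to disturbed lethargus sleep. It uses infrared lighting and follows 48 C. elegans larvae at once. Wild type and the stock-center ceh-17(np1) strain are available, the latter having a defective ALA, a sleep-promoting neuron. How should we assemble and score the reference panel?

A ready-made strain is again being trusted to show a single change.

| Strain | Intended subject | Also present | Tempting error |
|---|---|---|---|
| Vibrio | Regulator | Matrix deletion | "It normally represses." |
| K-12 | Foreign pathway | Residual genes | "It works poorly." |
| np1 stock | Tracker sensitivity | Background modifier | "It misses sleep loss." |

An accurate tracker would report roughly normal totals for this stock and could be rejected for it. Unlike the bacterial gene block, the responsible DNA is not pinned down, so crossing is safer than a targeted repair.

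**What to remember and do**

The stock carries fln-2(ot611), the candidate suppressor of a quiescence deficit that appears after outcrossing.

- Genotype fln-2 throughout the panel and in crossing males.
- Backcross to verified wild type, selecting np1 without ot611.
- Use that line as the low-quiescence reference, recorded beside wild type and the original stock.
- Plot sleep bout duration against preceding motion duration. The tracker should find a rising relationship in wild type and an impaired one in both mutants.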